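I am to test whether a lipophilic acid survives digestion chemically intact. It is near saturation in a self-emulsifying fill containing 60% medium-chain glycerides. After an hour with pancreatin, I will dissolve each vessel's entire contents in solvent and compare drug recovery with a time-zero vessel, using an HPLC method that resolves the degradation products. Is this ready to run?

Breakdown products passing for intact drug would be the obvious worry, but the column separates them.

I am also judging a triggered process at a single late time, which misleads whenever an early change reverses. Fills like this can have their highest aqueous concentration before enzyme and their lowest about 5 minutes afterwards, when drug briefly enters dense oil and precipitate. An endpoint would miss that minimum.

But that error requires measuring one phase, and I am dissolving everything. The dip may well happen, yet a molecule counts equally in oil, pellet or micelle. Early samples would not change my answer. I will run the plan as written and report 60-minute recovery as a percentage of the time-zero value.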